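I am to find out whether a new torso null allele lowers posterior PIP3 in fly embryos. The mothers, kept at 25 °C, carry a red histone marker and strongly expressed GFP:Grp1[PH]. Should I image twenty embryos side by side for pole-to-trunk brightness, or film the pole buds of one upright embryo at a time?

Either way, I would be asking an abundant probe to report that its target has gone. The probe is still there afterwards, and may settle on whatever else it can bind, so a bright region needn't go dark.

This sensor does stay enriched at both poles without maternal Torso, and even seems to spread. Binding to other phosphoinositides is a possible reason, though untested. Pole-to-trunk brightness could therefore make my null look normal, or richer in PIP3 than wild type.

I'll film the buds, with embryos glued posterior end down, taking 20 µm stacks every 30 seconds. For each bud I'll divide mean membrane by mean cytoplasmic intensity, then average within the embryo. I'll align the movies on cycle 10 metaphase and plot the preceding 300 seconds. The limited evidence puts the decrease at metaphase, with none apparent 150 seconds earlier, so I'm fixing metaphase now for the comparison with wild type.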